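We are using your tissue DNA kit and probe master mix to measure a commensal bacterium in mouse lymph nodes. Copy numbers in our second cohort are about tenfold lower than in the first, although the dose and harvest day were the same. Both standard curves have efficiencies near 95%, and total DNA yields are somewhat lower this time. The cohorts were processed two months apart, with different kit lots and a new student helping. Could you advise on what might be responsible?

The likeliest cause is less efficient bacterial lysis or DNA recovery in the second cohort. Mouse DNA dominates the yield, so a modest drop can hide a large bacterial loss, especially with Gram-positive organisms. Have both operators compare their actual steps, particularly bead beating, lysozyme treatment, digestion time and ethanol addition to the wash buffers.

Next is a shift in the standards, since 95% efficiency does not show that their assigned concentrations are right. Compare the curves' intercepts: a tenfold error moves them about 3.4 cycles. Inhibition from ethanol or salt carryover is also possible.

The quickest check is to run stored DNA from both cohorts on one plate with freshly quantified standards, undiluted and at 1:5, alongside a single-copy mouse gene. If the gap disappears, the standards or original run were responsible. If dilution raises the corrected counts, clean up the DNA.

If the gap persists, spike identical tissue aliquots with intact bacteria and have each person extract with each lot, if available. Should the loss follow the lot, please send us both lot numbers and your Cq values. Equal recovery would point toward a real difference, so review inoculum counts and animal housing.

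For future cohorts, add a fixed amount of an unrelated bacterium with a similar cell wall before lysis, because normalizing to mouse DNA will not reveal poor bacterial lysis.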